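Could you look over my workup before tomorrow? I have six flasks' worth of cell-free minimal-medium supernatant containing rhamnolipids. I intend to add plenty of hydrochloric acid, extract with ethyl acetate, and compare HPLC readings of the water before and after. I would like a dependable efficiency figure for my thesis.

Stop the acid at pH 3.0, and back-titrate with NaOH if necessary before adding solvent. Straying far in either direction thickens an interphase that can apparently capture half your product.

Then assay the ethyl acetate itself. Your water comparison could show better than 98% removal despite that loss. Report (organic concentration × measured organic volume)/(starting concentration × starting volume), and keep any boundary material until the masses balance.

Support for that exact pH is thin, so confirm it with triplicates spanning pH 2–5, choosing the best organic recovery and cleanest separation.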